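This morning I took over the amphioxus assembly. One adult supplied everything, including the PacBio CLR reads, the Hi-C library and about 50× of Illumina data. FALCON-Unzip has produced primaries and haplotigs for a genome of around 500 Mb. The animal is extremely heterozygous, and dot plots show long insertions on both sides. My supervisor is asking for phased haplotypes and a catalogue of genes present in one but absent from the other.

The catalogue is only trustworthy if phasing itself deletes nothing. FALCON-Phase's standard placement clips haplotigs to the stretch that aligns, and with insertions like these it could shed tens of megabases, creating false absences. Better chaining would not help, as the clipped ends lie beyond the last match. This is my order of work.

1. I measure what is missing now, using Merqury and the Illumina reads. Absent k-mers at half the homozygous depth mark heterozygous sequence. If that peak is large, I consider a SPAdes assembly of the reads containing them, keeping contigs that reach 500 bp and 10× coverage. The price is extra fragmentation and duplication.

2. I remove redundancy with purge_dups, reading cutoffs off the depth histogram, where short reads may give cleaner peaks. The haplotigs get a second purge and names matching their primaries. I write down length and k-mer completeness.

3. I make the change that matters most. In the coordinate-to-placement script, **each placed haplotig's start becomes zero and its end becomes its whole length**, while its alignment continues to anchor it. If a default run loses little here, the patch is unnecessary.

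4. I redo placement and mincing, then reconcile the minced total with primaries plus haplotigs, tallying unplaced ones separately. Hi-C mapping and phasing follow.

5. I export pseudohaplotypes for scaffolding and annotation, and unzip-style output for the catalogue, aligning its haplotigs to the phased primary. Pseudohaplotypes borrow primary sequence wherever there is no haplotig, which would hide one-sided genes.

6. I run Merqury on the pooled phases, where the missing heterozygous peak should be almost unchanged. Within each phase I inspect duplicated k-mers and BUSCO genes, allowing for slight extra duplication.

The patch is not widely validated, and a rescued end could still be misplaced or misphased. Incomplete haplotigs also imitate deletions, so no gene enters the catalogue until read depth and reads spanning its breakpoints agree.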